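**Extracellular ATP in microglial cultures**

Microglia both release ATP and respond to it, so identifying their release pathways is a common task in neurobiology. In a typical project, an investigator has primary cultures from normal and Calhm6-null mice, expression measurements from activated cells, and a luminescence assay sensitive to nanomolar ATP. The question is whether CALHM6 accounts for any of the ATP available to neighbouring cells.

The customary test, borrowed from CALHM1, is brief calcium removal. It misses even well-expressed CALHM6, probably because this channel remains inside the cell until recruited to the plasma membrane.

Instead, allow ATP to build up for about three hours in ordinary calcium-containing medium supplemented with poly(I:C) at 50 µg/ml and LPS at 100 ng/ml. Keep 1 mM ARL 67156 present throughout to limit degradation. Compare the genotypes after subtracting their inhibitor-only baselines. Because the procedure has only limited support, from macrophages, confirm it with a time course in microglia.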